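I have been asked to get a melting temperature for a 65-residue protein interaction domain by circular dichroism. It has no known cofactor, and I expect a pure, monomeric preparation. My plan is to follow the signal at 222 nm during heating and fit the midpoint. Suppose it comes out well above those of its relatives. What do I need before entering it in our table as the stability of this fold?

One melt would describe only this preparation. In nanoDSF, a fungal cell-wall-binding domain loses its unusually high midpoint after Chelex treatment, probably through losing stray metal. Purity doesn't exclude that, so I should check mine.

I'll treat half my protein and buffer separately with buffer-equilibrated Chelex, remove it, match pH and concentration, and melt both versions in triplicate. Any drop beyond scatter gets two controls: untreated protein with 1 mM pH-matched EDTA, and treated protein with one equivalent of zinc. If EDTA mimics the drop and zinc reverses it, I'll enter the treated midpoint, marked as such.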